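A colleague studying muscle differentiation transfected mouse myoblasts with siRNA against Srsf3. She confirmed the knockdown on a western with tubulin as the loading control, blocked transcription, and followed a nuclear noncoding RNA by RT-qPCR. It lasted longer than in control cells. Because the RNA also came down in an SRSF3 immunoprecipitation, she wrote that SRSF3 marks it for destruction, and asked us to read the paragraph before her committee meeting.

Rerun the lysates with antibodies against RBM7, ZCCHC8 and MTR4 before keeping that sentence. These proteins form NEXT, an adaptor that feeds RNA to the nuclear exosome, and they decline when SRSF3 is knocked down in HeLa cells. A similar loss here could prolong the RNA's life whether or not SRSF3 binds it, and tubulin would give no warning. The evidence comes from HeLa westerns, so she needs to find out whether myoblasts behave the same way.

Use antibodies that recognize the mouse proteins, include SRSF3, RRP40 and tubulin, and read each band against serially diluted control lysate. Then measure an established mouse NEXT substrate in nuclear RNA, using RRP40 depletion to show that the assay responds.

If the proteins and the substrate hold steady, this explanation becomes unlikely and her proposal is stronger. If NEXT falls, or the meeting comes before the blot, she should write that SRSF3 promotes turnover directly or indirectly, and name adaptor loss as a possible cause of much or all of the stabilization.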